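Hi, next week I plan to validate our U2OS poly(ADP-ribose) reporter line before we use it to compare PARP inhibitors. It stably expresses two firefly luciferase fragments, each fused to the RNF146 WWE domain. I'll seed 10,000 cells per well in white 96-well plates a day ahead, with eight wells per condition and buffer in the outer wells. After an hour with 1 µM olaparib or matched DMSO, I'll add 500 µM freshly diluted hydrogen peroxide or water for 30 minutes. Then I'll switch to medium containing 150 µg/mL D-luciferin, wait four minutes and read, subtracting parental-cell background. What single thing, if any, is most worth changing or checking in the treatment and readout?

The expected result is more light with peroxide and suppression by olaparib, so I need that light to track poly(ADP-ribose), or PAR. An hour with 1 µM olaparib should inhibit PARP1 strongly. The medium change removes free drug, but four minutes leaves limited time for recovery. Pyruvate in the medium could scavenge peroxide, and PAR may be past its peak by 30 minutes, but either would show up as weak induction during validation, so neither is likely to mislead unnoticed.

I am more concerned that firefly luciferase in living cells runs on their own ATP. Strong PARP1 activation consumes NAD⁺ and suppresses glycolysis, and 500 µM peroxide for 30 minutes can plausibly lower ATP substantially. Olaparib protects against the PARP-dependent part of that loss. Peroxide-only wells could therefore contain plenty of reassembled luciferase that is short of ATP, while olaparib wells contain less enzyme that is better supplied. Peroxide may also impair the enzyme through oxidation.

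That could flatten or reverse the result. Worse, it could leave a convincing but compressed response, so the line passes validation and later inhibitor curves mix PAR suppression with metabolic rescue. Eight replicates would simply reproduce that bias, and parental cells cannot reveal it because they have no luciferase. I can't tell how large it will be in these U2OS cells, but it follows directly from the pathway being inhibited, so I can't dismiss it. An ATP assay would catch depletion without showing how much it affects light output.

The one addition I would make is parallel U2OS wells expressing intact firefly luciferase constitutively, taken through the same four conditions and the same readout. If their signal holds steady, the protocol can stand. If it falls with peroxide or shifts with olaparib, I would reduce the peroxide exposure until it stays stable before comparing inhibitors.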